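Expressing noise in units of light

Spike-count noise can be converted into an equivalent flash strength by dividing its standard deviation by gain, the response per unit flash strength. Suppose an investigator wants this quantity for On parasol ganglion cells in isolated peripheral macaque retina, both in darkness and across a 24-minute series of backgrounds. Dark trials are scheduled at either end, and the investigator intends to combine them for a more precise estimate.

Combining trials assumes that they share one gain. In On parasol cells of this preparation, however, dark gain falls slightly short of the peak, and the deficit is smaller after background illumination. A pooled value can describe neither state, and its error passes directly into the converted noise.

Test the assumption in fresh tissue. Because dark responses are nonlinear, use the same two or three flash strengths in every dark block, subtracting preflash baseline before dividing by strength. Record two dark blocks separated by 24 minutes of darkness. Then record at a reference near 0.05 photoisomerizations per rod per second, present the series, and repeat the reference and dark blocks. Gain at this reference is reproducible, although its superiority to darkness for detecting drift remains an open question.

When all repeats agree within trial variability, pool as intended. When the reference changes, or the first two dark blocks disagree, wait and retest, excluding persistent shifts. When only the final dark block differs, begin by trying a schedule that collects both dark noise and dark gain before any background, and monitor stability at the reference.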